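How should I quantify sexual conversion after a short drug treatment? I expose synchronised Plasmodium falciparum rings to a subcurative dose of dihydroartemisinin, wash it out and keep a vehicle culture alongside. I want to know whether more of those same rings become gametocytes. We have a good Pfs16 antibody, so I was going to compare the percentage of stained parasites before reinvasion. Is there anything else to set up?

Base your conversion rate on gametocytes that you can recognise by shape on day 4. After rings receive dihydroartemisinin, the Pfs16-positive fraction can rise within that cycle with no detectable increase in developing gametocytes. The drug may switch on some gametocyte genes without further development, which vehicle and antibody controls cannot exclude.

Treat on day 0 and add N-acetylglucosamine after washout to stop asexual multiplication. Measure each arm's total parasitaemia on day 1, before schizonts rupture. On day 4, count gametocytes per red cell on Giemsa smears, accepting only clearly D-shaped or elongated forms.

Conversion (%) = 100 × day-4 gametocytaemia / day-1 parasitaemia.

Report gametocytaemia too, because a smaller denominator can raise the rate. Use a dose that most parasites survive, and smear both arms again later in case development was delayed.

Evidence for the Pfs16 discrepancy is limited, but you can check it by staining the same cultures and comparing treated-to-control ratios. An increase seen only with Pfs16 stays unconfirmed until morphology or an independent reporter supports it.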